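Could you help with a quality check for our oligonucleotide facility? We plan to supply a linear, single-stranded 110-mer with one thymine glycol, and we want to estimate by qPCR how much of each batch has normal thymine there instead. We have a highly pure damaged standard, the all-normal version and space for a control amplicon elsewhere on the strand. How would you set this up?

Choose the primer position before testing batches. On hairpin templates, a primer reaching one nucleotide past thymine glycol lowers amplification up to around 50-fold, while conventional primers stopping earlier let more through. If your strand behaves likewise, a conventional design would exaggerate contamination.

Your sequence could favor another position, so order primers ending several bases short, one short, opposite, one past and two past. Run both standards at equal input on one plate, with non-proofreading Taq and touchdown cycling, and normalize to the control amplicon. Pick the primer with the largest cycle gap that amplifies the normal strand efficiently.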